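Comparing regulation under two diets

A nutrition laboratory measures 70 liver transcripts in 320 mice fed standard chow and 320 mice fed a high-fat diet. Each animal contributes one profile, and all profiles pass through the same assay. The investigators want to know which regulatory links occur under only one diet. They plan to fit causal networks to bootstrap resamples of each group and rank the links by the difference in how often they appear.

A network search detects weak edges more readily as observations accumulate. When one group is much larger, an edge common to both can therefore seem exclusive to that group, and each direction of comparison needs its own scheme. Edges unique to the larger group are sought by bootstrapping both at full size, since discarding observations usually costs more signal than it removes bias. Edges unique to the smaller are sought by comparing its bootstraps with equally sized subsamples of the larger.

Here each diet has 320 mice. Neither has an advantage in sample size, and the laboratory's plan is appropriate.

Draw 320 profiles with replacement from each group, fit both networks with identical settings, and repeat many times. Let f be the fraction of a group's fits containing an edge. Rank chow-only candidates by f(chow) − f(high-fat), and reverse the subtraction for high-fat-only candidates. The same fits serve both lists. These scores are heuristic, so choose any cutoff using simulated network pairs with known differences and 320 observations apiece.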